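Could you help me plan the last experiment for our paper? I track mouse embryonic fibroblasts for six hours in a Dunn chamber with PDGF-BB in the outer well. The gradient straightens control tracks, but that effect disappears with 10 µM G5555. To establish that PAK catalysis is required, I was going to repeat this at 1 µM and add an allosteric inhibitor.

Spend those chambers on PI3K co-inhibition. Kinase-inhibited PAK appears to build up as a scaffold in fibroblasts, provoking PI3K-driven actin waves that may mask your gradient. Your lower dose and an allosteric kinase inhibitor can both do likewise, so agreement would settle little.

1. Check that this applies to your line, because reports conflict and some cancer cells lose phospho-AKT instead. Compare G5555 with vehicle for phospho-AKT over total AKT, spread area and cortactin rings, scoring 100 or more cells per replicate.
2. Regardless, pretreat for one hour with vehicle, G5555, 10 µM LY294002 or both. Film each with and without the gradient.
3. Calculate persistence as net displacement/path length over six hours. The response is gradient persistence minus no-gradient persistence.
4. Confirm that cells still respond in LY294002 alone, and that co-treatment removes excess signalling without relieving PAK inhibition.
5. Compare G5555's effect with and without LY294002.

Rescue shows that the response can occur without PAK catalysis when PI3K is inhibited. A lasting defect favours a direct requirement but cannot prove one. LY294002 has other targets, and speed and alignment need separate analysis.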